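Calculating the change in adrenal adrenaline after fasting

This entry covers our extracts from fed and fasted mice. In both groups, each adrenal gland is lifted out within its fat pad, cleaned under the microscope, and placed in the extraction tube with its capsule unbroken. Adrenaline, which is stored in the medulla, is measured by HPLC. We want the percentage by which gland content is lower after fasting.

1. Consider whether hormone-rich tissue could have been left behind. Losing a small, exposed region can mimic near-total depletion, as with ecdysis-triggering hormone in crab pericardial organs, and an evenly distributed reference will miss it. Here the medulla lies inside an unbroken capsule in both groups, so no regional recovery control is needed.

2. Express adrenaline per pair of glands, so that each mouse contributes one value.

3. Calculate 100 × [1 − (fasted mean / fed mean)] as usual, with a confidence interval. Call this net depletion, because synthesis continues during secretion.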